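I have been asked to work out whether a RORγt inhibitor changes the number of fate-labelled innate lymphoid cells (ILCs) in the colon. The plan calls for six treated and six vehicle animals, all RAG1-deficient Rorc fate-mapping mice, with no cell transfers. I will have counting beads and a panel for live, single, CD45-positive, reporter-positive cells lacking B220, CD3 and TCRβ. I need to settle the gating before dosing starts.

Reporter-positive events come from cells that have expressed Rorc at some point, along with their descendants, and ordinarily that includes plenty of T cells. In an immunocompetent mouse, some would slip past CD3 and TCRβ exclusion, and I would need CD5 to remove them before counting ILCs.

These animals lack RAG1 and will receive no cells, so they have no mature T cells to leak into my gate. That applies to both treatment groups. I will keep the existing panel and compare bead-based counts per colon as planned.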